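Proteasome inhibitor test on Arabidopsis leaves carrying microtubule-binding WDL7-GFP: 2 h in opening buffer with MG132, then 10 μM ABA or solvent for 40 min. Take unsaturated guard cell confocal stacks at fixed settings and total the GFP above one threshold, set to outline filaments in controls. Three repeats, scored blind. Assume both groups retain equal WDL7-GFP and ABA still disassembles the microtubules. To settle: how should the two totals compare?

Let's draw two guard cells containing the same amount of WDL7-GFP. In the solvent control, much of it is concentrated on microtubules, giving bright lines against dim cytoplasm. We set our threshold between those two brightness levels, because that is what outlines filaments.

Now we add ABA. The microtubules disassemble and, with MG132 present, the released protein survives and spreads through the cytoplasm. It emits roughly the same total light, but across many more voxels. Every voxel that falls below our threshold contributes nothing, so we could mistake dispersal for protein loss.

How large is that effect? For the totals to match, the dispersed protein would have to stay above a cutoff chosen to exclude diffuse signal. The vacuole does confine the cytoplasm, and some bright pockets or surviving bundles may still pass. However, filaments occupy only part of that space, so even a rough severalfold dilution would push much of the signal under the cutoff. Fixed settings and blind scoring cannot help, because the same rule treats the two distributions differently.

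We should therefore expect a lower total with ABA, probably substantially lower, despite equal WDL7-GFP. The exact drop depends on the threshold and the extent of disassembly, and it would not show that MG132 failed or that degradation bypasses the proteasome. To measure abundance, we should outline whole cells independently of filament brightness and sum all background-corrected GFP through their full depth, without the threshold. Those totals should be about equal.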